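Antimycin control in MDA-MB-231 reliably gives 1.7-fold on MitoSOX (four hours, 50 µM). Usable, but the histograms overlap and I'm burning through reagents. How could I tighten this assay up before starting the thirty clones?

I'd try 25 to 50 µM menadione for an hour, since these glycolytic cells often respond modestly to antimycin. In the same pilot, test 10 µM antimycin for 30 minutes after dye loading, which avoids losing uptake to depolarization. Run both at 0.5, 1 and 2.5 µM MitoSOX, as less dye often separates better.

If neither helps, try your antimycin plus 0.5 µM rotenone in glucose-free medium, as glucose can mask this pair's effect. Results vary between labs, so compare with and without glucose, and shorten the four hours if cells die.

To save reagent, stain equal cell numbers in 100 µL in 96-well plates, using single-use dye aliquots. Gate on DAPI-negative singlets and keep the time from staining to reading constant.

Overlap is fine when you're comparing medians, so your reproducible 1.7-fold remains a sound fallback. Run the clones in small batches, normalized to a parental sample on each plate, with the positive control on parental cells only.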